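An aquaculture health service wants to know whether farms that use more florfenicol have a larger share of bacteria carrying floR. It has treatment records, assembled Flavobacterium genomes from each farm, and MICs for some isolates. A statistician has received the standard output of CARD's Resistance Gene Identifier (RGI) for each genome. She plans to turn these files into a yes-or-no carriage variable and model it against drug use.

Each row of RGI output begins as a predicted protein aligned to a reference. The alignment earns a bitscore S, which is compared with that gene's cutoff C. An imperfect match is Strict if it reaches C. Otherwise it is Loose and, by default, goes unreported.

Suppose an exact match scores M and a variant's substitutions cost D, so that S = M − D. The variant vanishes whenever D > M − C. When C lies close to M, even a full-length floR with 99% identity can meet this condition.

If a fraction p of a farm's isolates carry the gene, and a fraction h of those carriers have hidden variants, apparent carriage is p(1 − h). Where one such variant dominates, h approaches one and apparent carriage approaches zero. Because h can differ among farms, it can erase or create an association with drug use. The variable must therefore be rebuilt before modelling.

1. Recover the omitted rows by repeating `rgi main` with `--include_loose`. This matters most. The `--include_nudge` shortcut promotes hits at 95% identity or above but ignores length.
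2. Judge all categories by similarity and completeness. For protein homolog models, begin at 80% identity or more and 80–120% of reference length, with most of the reference aligned.
3. Because those values are unvalidated, rank hits by identity and look for a gap. Review intermediate cases and those where `Best_Hit_Bitscore` narrowly misses `Pass_Bitscore`.
4. Obtain calls that do not depend on C by running ResFinder on every genome, keeping inexact matches.
5. Count intact genes found by both tools, resolving conflicts by direct alignment. Atypical GC content and adjacent mobility genes support acquisition.
6. Check against the MICs, remembering that carriage and resistance can disagree. Search annotations and accessory genes for unexplained resistance, and treat those candidates and point mutations separately.

Now fit the model, allowing for clustering by farm and defining zero as "not detected" under stated versions and thresholds. Little is known about how large h usually is, and cutoffs can change, so compare the old and new calls and test a known carrier of the variant if possible.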